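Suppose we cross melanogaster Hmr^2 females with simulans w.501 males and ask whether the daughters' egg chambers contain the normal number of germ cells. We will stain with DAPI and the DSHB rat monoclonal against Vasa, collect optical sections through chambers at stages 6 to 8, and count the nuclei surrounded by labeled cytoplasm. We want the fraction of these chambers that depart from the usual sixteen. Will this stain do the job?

You may remember that this antibody has a blind spot in this very cross. It misses germ cells from the germarium through stage 3, so anyone who wants to call a germarium empty needs an anti-Vasa validated against both parental species. But look at the stages we are counting. The monoclonal's signal begins after stage 3, and our chambers are at stages 6 to 8, where it labels the hybrid germ cells. Our question involves nothing younger. So we keep the monoclonal and count the cells in each chamber as planned.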